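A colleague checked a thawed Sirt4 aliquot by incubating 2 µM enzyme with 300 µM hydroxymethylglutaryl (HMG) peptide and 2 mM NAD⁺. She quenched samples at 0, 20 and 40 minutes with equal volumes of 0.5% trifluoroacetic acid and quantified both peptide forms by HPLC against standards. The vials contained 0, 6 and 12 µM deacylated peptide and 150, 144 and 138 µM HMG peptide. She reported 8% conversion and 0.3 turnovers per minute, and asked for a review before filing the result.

The first thing to establish with this enzyme and substrate is what was measured. HMG peptide can drive Sirt4 to hydrolyze NAD⁺ without completing deacylation. When product is inferred from nicotinamide release or NAD⁺ loss, it can consequently come out more than twice too high, even after a no-peptide blank is subtracted. Her numbers come from the peptide peaks themselves. Any NAD⁺ spent on hydrolysis adds nothing to the deacylated peptide peak, so the review can follow the routine steps.

1. Undo the quench dilution. Equal volumes halve each concentration, so the reaction contained 0, 12 and 24 µM product, alongside 300, 288 and 276 µM substrate.

2. Check the peptide balance. The two forms total 300 µM at every time point. The 24 µM of substrate that disappeared is all accounted for as product, with no sign of a recovery problem.

3. Inspect the time course. Product rose by 12 µM in each 20-minute interval, so one slope describes the whole incubation.

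4. Calculate conversion. Dividing 24 µM product by 300 µM starting peptide gives 8%, which is low enough that substrate depletion is of little concern.

5. Calculate the rate. Dividing 24 µM by 40 minutes gives 0.6 µM per minute. Dividing again by 2 µM enzyme gives 0.3 deacylations per enzyme molecule per minute.

6. Record the conditions. This rate belongs to the stated peptide and NAD⁺ concentrations, and the entry should also give the buffer and temperature so that the next aliquot can be checked in the same way.

Both of her figures are correct and can be filed as they stand. Applying a factor for unproductive NAD⁺ turnover would understate product that she has already measured, and no further experiment is needed.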